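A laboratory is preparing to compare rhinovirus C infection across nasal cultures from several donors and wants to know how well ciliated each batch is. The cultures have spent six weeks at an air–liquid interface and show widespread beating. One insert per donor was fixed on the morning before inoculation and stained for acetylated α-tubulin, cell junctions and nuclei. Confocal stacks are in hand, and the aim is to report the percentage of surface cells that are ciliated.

Count the cells with an apical tuft in fields chosen without regard to how ciliated they look. Use the junction stain to outline each surface cell, and confirm in the stack that the tuft belongs to it. For each donor, divide tufted cells by all scorable surface cells and multiply by 100.

Tuft counts can mislead once rhinovirus C has infected a culture. Within 12 hours, ciliated cells may disperse their apical tubulin while keeping the transcription factor FOXJ1. Identity is then assigned by FOXJ1, with cilia recorded separately. These inserts, however, were mature and were fixed before any virus was added. Infection cannot have altered their tufts, so the existing stain answers the question and no further marker is needed.

Report the values as baseline ciliation, bearing in mind that cells yet to grow cilia are not included. The effect of infection has not been seen consistently across laboratories, so check it when the inoculated inserts are analyzed, by comparing tuft loss among FOXJ1-positive cells in infected and mock cultures.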